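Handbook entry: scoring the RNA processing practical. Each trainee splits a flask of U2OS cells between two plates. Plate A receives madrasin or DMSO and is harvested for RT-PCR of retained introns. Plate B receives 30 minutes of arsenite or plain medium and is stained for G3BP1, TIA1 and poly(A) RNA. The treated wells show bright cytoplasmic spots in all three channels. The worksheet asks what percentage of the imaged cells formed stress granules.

1. Check which plate was imaged. After splicing inhibitors, these markers can label other puncta, and granule suppression stays hidden unless a stressor is added. Plate B never received madrasin, so neither concern applies.
2. Accept the spots as stress granules, because arsenite alone is an established inducer of the canonical kind. No additional stains or drug tests are needed.
3. Score coded images with a fixed threshold, so that expectations cannot influence the count.
4. Report 100 × positive cells ÷ cells scored for each condition, since the untreated wells supply the baseline.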